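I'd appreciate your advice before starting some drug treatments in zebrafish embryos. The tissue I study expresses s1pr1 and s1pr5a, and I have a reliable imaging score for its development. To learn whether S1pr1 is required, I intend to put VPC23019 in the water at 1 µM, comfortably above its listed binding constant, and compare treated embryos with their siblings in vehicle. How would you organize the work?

I would begin with 100 µM TY52156 and verify its target. Although it is labeled for mammalian S1PR3, it behaves as a selective S1pr1 antagonist in zebrafish embryos.

Your proposed VPC23019 dose is fiftyfold below its working bath concentration, so a negative result would say little. At 50 µM, it appears to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a, which would leave your two receptors unresolved. Lowering the dose does not guarantee selectivity. JTE013 is similarly misleading, since 50 µM does not reverse the effects of excess S1pr2.

These assignments come from sparse phenotypic evidence, so run this check:

1. Inject one receptor mRNA per batch of one-cell embryos. Try 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a, then adjust for consistent defects.
2. Split each batch between antagonist and vehicle from 5.5 to 24 hours post fertilization.
3. Select the drug and dose that reduce the affected fraction only in the s1pr1 batch.

Then score your tissue under that treatment and confirm the finding by transient s1pr1 knockout.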